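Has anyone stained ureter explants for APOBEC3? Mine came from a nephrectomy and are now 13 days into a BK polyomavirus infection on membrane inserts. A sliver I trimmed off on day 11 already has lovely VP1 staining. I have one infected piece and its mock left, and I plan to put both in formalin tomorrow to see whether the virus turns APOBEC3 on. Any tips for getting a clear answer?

Leave them in culture until about day 21. Your VP1 shows that the infection took, but tomorrow the tissue could still be almost negative for APOBEC3. That signal comes with the later lytic stage, as infected cells are squeezed out apically, and enough of them will remain in another week.

Then double-stain for VP1 and APOBEC3, and compare the VP1-negative cells around extrusion sites with your mock, since they carry most of the signal. The best day is not firmly established, so check that your sections show extrusion before believing a negative.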